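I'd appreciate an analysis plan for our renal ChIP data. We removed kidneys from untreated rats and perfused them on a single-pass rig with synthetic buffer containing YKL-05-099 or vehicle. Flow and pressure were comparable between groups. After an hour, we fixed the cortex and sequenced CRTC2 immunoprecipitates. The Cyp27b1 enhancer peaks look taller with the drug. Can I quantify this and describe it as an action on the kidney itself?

Your kidneys received the drug on a rig, disconnected from the parathyroid glands. In intact animals, this compound may increase parathyroid hormone and stimulate those enhancers indirectly. Reports conflict, so check a hormone time course and an unrelated inhibitor if you later dose live rats.

Your preparation excludes that route, so use the standard comparison. Normalize the libraries, calculate drug over vehicle read density for each enhancer, and make sure baseline counts are adequate. If the increase is reproducible across kidneys, you can call it a renal action.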